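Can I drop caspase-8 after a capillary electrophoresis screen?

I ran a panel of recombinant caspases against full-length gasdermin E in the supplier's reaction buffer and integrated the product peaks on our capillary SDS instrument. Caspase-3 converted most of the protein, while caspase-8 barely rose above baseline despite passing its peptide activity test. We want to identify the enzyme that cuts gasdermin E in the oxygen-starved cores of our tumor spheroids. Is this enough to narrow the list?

Best answer: A product peak reports cleavage only at the pH of the reaction that made it. Your buffer is probably near neutral, whereas oxygen-starved cells can acidify. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, and it appears to bypass caspase-3 in acidified cells. A peptide test cannot reveal this, so do the following before dropping it.

1. Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Set portions to pH 7.4, 7.0 and 6.5 at 37 °C, and confirm that your protein stocks do not shift them.
2. Incubate 2 µM gasdermin E in each, with and without 100 nM caspase-8. Sample at 0, 30 and 120 minutes.
3. At pH 6.5, include a caspase inhibitor reaction and a D270A substrate reaction. Both should lack the product peak.
4. At both extremes, run caspase-8 on a known substrate and caspase-3 on gasdermin E to see whether any gain is specific to your pair.
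5. Measure the fraction cleaved, f, in one instrument run. Well below Km, kcat/Km is about −ln(1 − f)/(E × t), for active enzyme concentration E and time t. If cleavage is always weak, try more enzyme or dimer-stabilizing salts.
6. Measure intracellular pH in the cores and match your buffer to it. Deplete each caspase separately, since both cut at Asp270 and give identical peaks.
7. Counter acidification with about 5 mM ammonium chloride, or impose it alongside your stimulus with about 20 mM lactic acid. Hydrochloric acid should mimic lactic acid, and sodium lactate should not. Acidity can also promote caspase activation, so only the purified reactions isolate cleavage.

Evidence for this effect is thin and lacks rate constants, so rely on your own comparison and report its pH.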